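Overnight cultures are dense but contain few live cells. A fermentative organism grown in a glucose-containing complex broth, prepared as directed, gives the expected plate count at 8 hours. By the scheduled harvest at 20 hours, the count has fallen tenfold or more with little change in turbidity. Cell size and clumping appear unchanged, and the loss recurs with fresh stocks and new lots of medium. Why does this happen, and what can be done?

The cells are most likely being killed by their own fermentation acids, which overwhelm the medium's buffer. Dead cells still scatter light, so turbidity persists. Measure pH at 8 and 20 hours, and confirm by comparing survival in a buffered flask.

1. Harvest at 8 to 10 hours, or inoculate later, to limit acid exposure.
2. If the schedule is fixed, reduce glucose to about 0.2% so that it runs out before the pH becomes harmful, accepting some loss of yield.
3. Add 50 to 100 mM MOPS or phosphate near pH 7, or use pH control when high density matters.
4. Use a smaller inoculum or lower temperature to delay stationary phase.
5. Start more alkaline to offset the acid, adding sterile NaOH after autoclaving. Haemophilus influenzae can benefit from pH 9, but your organism may not, so compare 7.5, 8.5 and 9.0 by plate count at harvest.

If death continues near neutral pH, suspect peroxide and try static or anaerobic incubation, or added catalase.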